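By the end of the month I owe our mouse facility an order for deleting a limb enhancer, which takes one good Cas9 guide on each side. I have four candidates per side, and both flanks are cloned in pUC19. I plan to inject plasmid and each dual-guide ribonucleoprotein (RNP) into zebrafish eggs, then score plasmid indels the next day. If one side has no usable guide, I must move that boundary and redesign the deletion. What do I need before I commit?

The whole order depends on whether I can believe a low score. Whole-embryo lysate shows too little plasmid editing in zebrafish, so I could move a boundary that already has a good guide. That knowledge comes from bench practice, without a documented comparison, but it settles my prep: I will isolate nuclei. Unedited plasmid in the cytoplasm probably swamps the copies repaired in the nucleus.

Each egg gets 10 pg of plasmid in the cytoplasm, then 3 fmol of RNP in the yolk. At 24 hours I will dechorionate, wash and homogenize 20 embryos per guide in ice-cold buffer, and pellet at 10,000×g. I will resuspend in 200 μl of buffer, underlay with 200 μl of 1 M sucrose in PBS and spin at 5,000×g, then repeat that cushion. Every spin is 8 minutes at 4°C. Proteinase K lysis, backbone PCR, Sanger sequencing and TIDE follow.

These scores give me a rough ranking, so I won't quote them as expected mouse frequencies. I will order the best guide from each flank as judged in the nuclear DNA.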